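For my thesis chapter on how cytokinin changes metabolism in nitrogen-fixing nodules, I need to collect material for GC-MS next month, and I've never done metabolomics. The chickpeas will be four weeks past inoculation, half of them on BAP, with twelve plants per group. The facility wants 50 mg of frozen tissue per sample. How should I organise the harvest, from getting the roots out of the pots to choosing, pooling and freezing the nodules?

First, check which nodules are really infected. In chickpea, BAP can induce empty pseudonodules that are pink inside by four weeks, so picking by colour could mix them in and mimic a metabolic change. How common they will be on your plants is uncertain, so start a few uninoculated BAP plants now for comparison. Practise on spare plants from both groups, staining nodule sections with 0.05% toluidine blue at pH 4.4. Infected cells are large, with dark purple contents. Staining shows only infection, so confirm fixation by acetylene reduction if available.

Harvest within a two-hour window around mid-morning, alternating treatments. Take one plant at a time, tip it out, rinse briefly in room-temperature water and blot. Leave the shoot attached while picking, aiming for under three minutes per plant.

Choose similarly sized nodules from the same root zone, keeping doubtful swellings separate. Pseudonodules tend to be broader, but shape is only a hint. In both groups, freeze half of each nodule individually in liquid nitrogen straight away, and fix the other half to check. Pool only the infected ones.

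Aim for 80 to 100 mg of verified halves per plant, giving twelve replicates per group. If yields are low, pool pairs in both groups to give six. Grind under liquid nitrogen, weigh 50 mg into prechilled tubes without thawing, and record exact weights. Store at −80 °C and send on dry ice, with leftover powder for a pooled quality control.

Label tubes beforehand, recruit a helper, and let the nitrogen evaporate before capping so that tubes don't burst.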